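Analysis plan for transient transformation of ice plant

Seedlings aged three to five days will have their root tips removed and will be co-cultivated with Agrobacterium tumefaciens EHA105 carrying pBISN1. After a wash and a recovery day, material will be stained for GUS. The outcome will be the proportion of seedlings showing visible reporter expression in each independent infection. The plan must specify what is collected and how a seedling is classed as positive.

Seedlings will be stained whole, with cotyledons inspected first and hypocotyls next. In this system, root tip removal raises the proportion that stain, yet the colour develops mainly in cotyledons and is absent from roots. Scoring the wounded organ alone would therefore count successful infections as failures.

Any change of construct or assay will be preceded by testing equal amounts of all three organs from one batch, with a readout bacteria cannot generate, to select the strongest. For the present experiment, every seedling with blue tissue will count as positive, even with an unstained root.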